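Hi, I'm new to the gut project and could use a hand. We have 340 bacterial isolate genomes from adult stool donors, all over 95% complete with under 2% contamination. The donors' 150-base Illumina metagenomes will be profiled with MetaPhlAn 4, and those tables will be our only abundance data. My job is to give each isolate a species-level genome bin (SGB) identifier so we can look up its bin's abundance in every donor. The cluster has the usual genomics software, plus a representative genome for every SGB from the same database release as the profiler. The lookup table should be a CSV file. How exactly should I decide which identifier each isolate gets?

My first instinct is to give each isolate the identifier of its nearest representative genome, provided identity is at least 95%. That rule was designed for classifying genomes, and these assemblies are complete and clean enough for it. But it serves an abundance lookup only if the nearest genome's bin is also the one under which the profiler counts that organism's reads.

I can't take that for granted. MetaPhlAn detects bins through selected marker genes, whereas whole-genome identity compares shared sequence against a single representative. For well-separated species, the two should agree. Among closely related bins, as in Collinsella, an isolate may sit near the threshold for several representatives and carry the markers of one that isn't its nearest. I would then look up the wrong row and get a believable abundance, or a false zero, with nothing to alert me.

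I can remove that mismatch by passing each isolate through the profiler itself. It expects reads, but these are easy to simulate from an assembly, and 340 small runs are modest work for a cluster. Missing up to 5% of a genome should leave plenty of markers. Contamination below 2% should rarely supply enough for a second call, although simulated coverage is uniform, so I shouldn't read a split profile as real proportions. The database release and settings must match those used for the donors, or the identifiers may not correspond.

I'll simulate 150-base reads at 20× from each genome and run MetaPhlAn 4 with the donors' exact database and settings. Each isolate gets its top SGB if that holds at least 90% of classified abundance, and is otherwise marked ambiguous, or unassigned if nothing is detected. The CSV will list isolate, SGB, percentage and status. I'm confident this matches the donor tables, though the 90% cutoff is my judgement.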